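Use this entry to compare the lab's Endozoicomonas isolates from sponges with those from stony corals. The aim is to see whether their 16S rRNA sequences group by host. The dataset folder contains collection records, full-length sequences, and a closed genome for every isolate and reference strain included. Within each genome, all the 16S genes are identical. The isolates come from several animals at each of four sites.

1. Confirm what each tip represents. Endozoicomonas strains with divergent 16S paralogs can appear in several clades at once. Such data require typing both new and reference sequences and analyzing one type at a time, which can sideline about a third of them. Here, each genome's copies are identical, so that cannot happen.

2. Take one sequence from every strain and proceed without filtering. Additional copies would contribute no information.

3. Align with MAFFT Q-INS-i, which considers RNA structure. Include Hahella and Zooshikella to root the tree.

4. Run the usual likelihood, parsimony, and Bayesian analyses. Use 1,000 bootstraps for the first two to assess support, and check convergence for the third.

5. Report the clades shared by all three trees. Methods can differ on roughly two-thirds of 16S splits even without mixed copy types.

6. Map hosts onto those clades and read them as groups of strains. Prefer patterns repeated across animals and sites, and use the genomes for closely related hosts, where 16S may lack resolution.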